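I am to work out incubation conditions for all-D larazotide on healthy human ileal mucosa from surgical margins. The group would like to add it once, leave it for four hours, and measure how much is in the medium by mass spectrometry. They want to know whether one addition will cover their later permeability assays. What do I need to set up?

I need a time course. On ischemia-injured pig jejunum ex vivo, this peptide loses its end glycines and lasts only about twice as long as the L version. Not every lab gets the same result, and whether healthy human ileum behaves that way is an open question.

I'll put equal concentrations of D and L on matched mucosa and in chambers without tissue, sampling at 0, 30, 60, 120 and 240 minutes. LC-MS must cover the parents and products clipped at either end or both. In the pig preparation, the main L fragment lacks the C-terminal glycine while the main D fragment lacks one N-terminal glycine, so borrowing the L marker could mislead me.

Why would an all-D peptide be clipped at all? Glycine is achiral, so those residues are unchanged. Peptidases probably keep working there, even though bonds between D-residues resist most mammalian ones.

If little disappears, I'll approve a single addition. If the parent falls as clipped products rise, I'll fit the incubation to its half-life and try a range of doses.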